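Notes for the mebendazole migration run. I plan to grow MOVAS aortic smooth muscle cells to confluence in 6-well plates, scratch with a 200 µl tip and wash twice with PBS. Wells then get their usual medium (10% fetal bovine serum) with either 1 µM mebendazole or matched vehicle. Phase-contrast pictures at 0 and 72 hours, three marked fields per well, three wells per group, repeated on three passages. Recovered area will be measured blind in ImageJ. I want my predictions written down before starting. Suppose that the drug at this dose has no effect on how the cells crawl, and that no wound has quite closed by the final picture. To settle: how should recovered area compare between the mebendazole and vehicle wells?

A scratch fills both because cells crawl into it and because they divide. MOVAS cells are immortalised and, in 10% serum, probably double roughly once a day. Although confluence slows them, cells at the wound edge have free space and 72 hours allows two or three divisions. Proliferation should therefore supply a substantial part of the recovered area in vehicle wells.

Mebendazole binds tubulin and disrupts the mitotic spindle, and 1 µM is within the range that commonly inhibits division of cultured mammalian cells. Serum binding will lower the free concentration, but probably not enough to abolish this effect. Prolonged mitotic arrest can also cause rounding and detachment. Surviving cells may spread more widely, but this is unlikely to compensate for several missed divisions. Because no wound has closed, there is no ceiling to hide the difference.

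The prediction to record is that recovered area will be smaller with mebendazole, even with crawling unchanged, so that result would not demonstrate inhibited migration. To isolate migration, block division in both groups with a mitomycin C pretreatment titrated to avoid toxicity, image at roughly 12 to 24 hours, and check cell counts and EdU incorporation in parallel. Tracking individual non-dividing cells would test crawling directly.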